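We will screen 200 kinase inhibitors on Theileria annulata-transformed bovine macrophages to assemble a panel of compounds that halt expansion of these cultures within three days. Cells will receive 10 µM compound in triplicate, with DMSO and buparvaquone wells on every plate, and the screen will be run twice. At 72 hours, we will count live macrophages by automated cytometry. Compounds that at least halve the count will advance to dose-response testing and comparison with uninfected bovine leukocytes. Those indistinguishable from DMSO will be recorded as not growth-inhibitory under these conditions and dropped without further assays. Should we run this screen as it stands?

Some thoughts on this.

The aim is to find compounds that stop these cultures expanding within three days, and a live cell count at 72 hours measures that directly. Kinase inhibitors can alter metabolism or cell size without changing cell number, which would distort an ATP or dye reduction assay but matters much less when cells are counted.

The solvent can itself slow growth, though matched DMSO wells account for that. Buparvaquone acts on the parasite, so host proliferation declines with some delay, but these cells normally divide fast enough for a difference to emerge by three days. Its presence on every plate will show whether the assay window is adequate.

The compounds could also affect the measurement. Some kinase inhibitors fluoresce, and others change adhesion and therefore cell recovery. Either could distort an occasional count, but with ordinary harvesting of both attached and floating cells, it is unlikely that a strongly inhibited culture would look just like DMSO in triplicate in two runs. At 10 µM, many inhibitors will hit several kinases or be generally toxic, which the dose response and leukocyte comparison will begin to sort out.

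Finally, an apparently inactive compound might be bound by serum, act slowly, or affect the parasite or host invasiveness without reducing cell number. That would matter if a negative were taken to show that its target is irrelevant. Here it is recorded only as not growth-inhibitory under these conditions, which would remain true.

The screen is very likely to deliver the intended panel and should be run as it stands.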